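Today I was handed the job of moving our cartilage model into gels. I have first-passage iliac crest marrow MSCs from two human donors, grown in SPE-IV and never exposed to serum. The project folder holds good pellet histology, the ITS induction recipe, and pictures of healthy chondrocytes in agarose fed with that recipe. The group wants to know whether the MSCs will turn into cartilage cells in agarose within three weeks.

My first instinct is to copy the recipe, but nothing in that folder shows these MSCs living in agarose. Cells with this history can be dying by day 10 in a gel, on the very medium that sustains their pellets and embedded chondrocytes. Perhaps they miss contact and anchorage, although nobody has established that.

So I won't withdraw the expansion medium completely. I'll put 5% SPE-IV into every feed, which should keep them alive without blocking differentiation. I can't assume ITS+ would do the same just because it has albumin, as I don't know which component protects them.

The rest of the bottle will be high-glucose DMEM with 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2.

At 9 million cells/mL in 2% low-melting agarose, I need 900,000 cells per 100 µL disk. The disks go into 24-well plates, with fresh medium on each of the first three days and every two to four days through day 21.

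The 5% figure is only a starting point from a single lab's viability staining. I'll budget for unsupplemented disks too, and compare live/dead staining around day 10 without digesting them.

For the endpoint, each disk gets an hour at 37°C in 500 µL of agarase at 100 U/mL. My staining order is fixable viability dye, surface integrin α10, fixation, permeabilization and procollagen IIB. I may lose about half the cells at the cytometer's live gate, possibly through release damage, so I mustn't call that culture survival.

My answer to the group will be the share of live cells making IIB, the cartilage-specific isoform. Counting only α10 would miss converted cells, and so could relying on matrix, since the collagen may not have been secreted yet.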